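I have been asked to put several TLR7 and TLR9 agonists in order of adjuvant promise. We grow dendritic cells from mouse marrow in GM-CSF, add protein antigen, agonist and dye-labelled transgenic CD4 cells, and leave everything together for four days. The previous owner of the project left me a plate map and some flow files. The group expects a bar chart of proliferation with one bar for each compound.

A single bar would mix stimulation with suppression. These agonists make the dendritic cells release nitric oxide and prostaglandin E2 (PGE2), so an active compound can score below antigen alone. If I blocked only nitric oxide synthase, PGE2 would go on arresting the T cells and I would see little rescue.

I therefore need four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, and both drugs. Each arm gets vehicle and every agonist, with and without antigen. On day four I will record division, live counts and CD4 death, plus nitrite by Griess assay and PGE2 by ELISA. The drugs lift the baseline too, so I will divide each response by antigen alone in its own arm.

My chart needs two panels, one for stimulation under double blockade and one for suppression without drugs. I must not assume that the rescued winner is the best adjuvant, since a compound with less suppression and lower mediators may do better in animals. Evidence for that link is thin, so I will check expansion in mice around day eleven.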